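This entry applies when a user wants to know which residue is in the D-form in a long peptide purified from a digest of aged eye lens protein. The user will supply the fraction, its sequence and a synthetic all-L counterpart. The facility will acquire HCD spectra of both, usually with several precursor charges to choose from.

1. Request a known central epimer, because lens peptides need their own validation.
2. Compare it with the all-L form at every abundant charge, scanning energy. Coverage can mislead: liraglutide reveals central D-residues at 4+, but not at 3+ despite complete fragments.
3. Seek a significant intensity difference near the known site that separate all-L runs lack, since inversion shifts no masses.
4. Run the fraction under those conditions and confirm assignments with standards. Flat profiles exclude nothing, as sites can be silent.
5. If no condition distinguishes the epimer, use another method.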